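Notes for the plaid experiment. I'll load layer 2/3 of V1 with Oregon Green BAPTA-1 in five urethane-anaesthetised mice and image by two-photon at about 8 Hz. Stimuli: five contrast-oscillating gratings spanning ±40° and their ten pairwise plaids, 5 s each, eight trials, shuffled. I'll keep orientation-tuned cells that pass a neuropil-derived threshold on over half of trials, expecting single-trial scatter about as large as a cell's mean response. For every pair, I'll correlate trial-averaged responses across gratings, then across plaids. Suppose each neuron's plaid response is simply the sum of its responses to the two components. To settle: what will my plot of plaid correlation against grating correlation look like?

I'll start with the noiseless case. Each grating appears in four of the ten plaids, so under summation the mean-subtracted sums of squares and cross-products across plaids are exactly three times those across gratings. That factor cancels in a correlation, putting every pair on the identity line.

Could noise erase this? Eight trials reduce the scatter to about 0.35 of the mean response. If a tuned cell's responses vary across gratings with a standard deviation of roughly 0.7 of its mean, about 80% of the measured variance is signal. For plaids I get roughly 55 to 85%, depending on whether noise grows with the larger response. Correlations from five points are jumpy, but both axes reflect the same underlying tuning. To lose the relationship, tuning differences would have to sink to around the standard error or below, which is unlikely for most cells selected as tuned and reliable.

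Next I consider the dye. Oregon Green BAPTA-1 binds calcium tightly and could compress large plaid responses, but modest saturation preserves their order and should only blur the line. Its decay is short relative to 5 s stimuli, and shuffling spreads out any carryover or bleaching. The DMSO and Pluronic normally used for loading have no obvious way to affect plaids selectively.

Bulk loading also labels neuropil, and urethane produces shared fluctuations in cortical state. Both could nudge correlations upward on both axes, but they would have to dominate the cells' own tuning to conceal the trend, and my selection works against that.

I therefore expect a clearly positive, elongated cloud along the diagonal, with a fitted slope somewhat below one and a correlation across pairs of roughly 0.6 to 0.8. Simulating summed responses with my measured noise will sharpen that estimate. A shapeless cloud would be evidence against simple summation.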